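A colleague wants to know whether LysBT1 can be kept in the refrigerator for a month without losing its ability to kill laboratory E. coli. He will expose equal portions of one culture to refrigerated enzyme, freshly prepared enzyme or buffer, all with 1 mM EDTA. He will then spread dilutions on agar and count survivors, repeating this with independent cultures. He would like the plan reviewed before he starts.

The plan is sound. The feature worth a second look is the EDTA in every tube, because that design causes false negatives when the question is which bacteria a probe binds. The fluorescent S-layer homology domain of this same enzyme labels E. coli BL21(DE3) and Geobacillus stearothermophilus in plain buffer, but neither in 10 mM EDTA. Anyone mapping its binding range must include untreated cells.

His question, however, concerns killing, and he is measuring it directly by viable counts. For that purpose 1 mM EDTA improves the enzyme's performance against E. coli. An EDTA-free series is unnecessary for comparing the two stocks, and fluorescence images would not predict how many cells die.

He should match the protein concentrations, starting cell densities and incubation times. For each stock, he should subtract log10 of the surviving count per mL from log10 of the buffer control's count. That control already covers any harm done by EDTA alone.

I recommend running the experiment as written and choosing the storage method from those log reductions.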